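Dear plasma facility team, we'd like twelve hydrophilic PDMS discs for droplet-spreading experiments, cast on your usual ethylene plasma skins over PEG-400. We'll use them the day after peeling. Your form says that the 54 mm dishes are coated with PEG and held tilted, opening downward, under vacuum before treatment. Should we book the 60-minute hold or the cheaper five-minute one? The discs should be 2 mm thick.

Thank you for the request. Treated silicone is known for losing its wettability in storage, but next-day use is well within the week that this finish lasts. Your choice matters because it sets how much liquid separates a weak skin from a firm base. A corrugated skin in the shallows can probably lean on that base during casting, while one left afloat gives way.

After five minutes, too much PEG remains for corrugations that reach down just 20–50 μm. You would receive twelve discs with contact angles around 115°, and your droplets would bead up as they do on ordinary PDMS.

Please book the 60 minutes. We need a layer of 20–30 μm, and an hour leaves about 20 μm in these dishes, whereas even 20 minutes is marginal. We will weigh each dish after activation, flood it at about 0.1 g/cm², and drain it inverted at about 35°. A second weighing should show 2.2–3.4 mg/cm², or about 50–78 mg per dish. Any heavier dish will go back to drain, and we will cast your discs only on skins that look closed and matte.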